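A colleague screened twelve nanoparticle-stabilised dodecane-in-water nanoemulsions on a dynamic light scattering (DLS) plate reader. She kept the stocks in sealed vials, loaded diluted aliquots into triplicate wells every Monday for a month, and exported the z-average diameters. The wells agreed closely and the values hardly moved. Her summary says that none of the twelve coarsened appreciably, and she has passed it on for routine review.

The conclusion goes beyond the data. In wells, as in cuvettes, DLS measures all sizes together, and the z-average can stay flat while the distribution broadens or gains a second population. Agreement between wells shows only repeatability. She should export the polydispersities too, since a clear rise indicates broadening. To judge stability, she should run fresh and aged samples by analytical centrifugation, which separates droplets by size, and compare the volume-weighted distributions, especially their widths, against replicate scatter. Until then, her summary should say that the extent of coarsening is undetermined.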